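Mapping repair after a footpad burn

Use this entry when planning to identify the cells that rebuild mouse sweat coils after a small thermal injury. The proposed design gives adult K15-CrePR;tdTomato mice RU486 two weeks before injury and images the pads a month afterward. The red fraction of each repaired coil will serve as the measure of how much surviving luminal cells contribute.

1. Pilot induction at postnatal days 5–9 with your intended dose. Adult dosing also labels myoepithelium, leaving the source of repair ambiguous, whereas early dosing reportedly spares it.
2. Count red cells on day 22 against K8 (luminal) and p63 (myoepithelial), since specificity differs between laboratories.
3. Include separately housed vehicle controls to detect leak. Demand good luminal labeling and negligible label in myoepithelium and controls.
4. Stain both groups again at injury age and at the endpoint, because label could appear later.

Injure only cohorts whose uninjured glands meet that standard.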